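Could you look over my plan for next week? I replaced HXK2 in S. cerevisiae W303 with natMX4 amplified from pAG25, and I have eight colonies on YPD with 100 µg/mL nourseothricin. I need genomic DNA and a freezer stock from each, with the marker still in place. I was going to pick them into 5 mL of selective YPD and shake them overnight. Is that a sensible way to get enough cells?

Streak each candidate to single colonies, then start your selective overnight cultures as planned. Your marker is what settles this.

Nourseothricin broth gives poor growth when S. cerevisiae carries a SAT1-flipper with FLP under the Candida albicans MAL2 promoter, probably because leaky recombinase expression keeps removing the resistance gene. Those clones are expanded on YPD agar with 10 or 75 µg/mL drug. Your natMX4 cassette encodes no recombinase and stays where it integrated, so liquid selection is appropriate.

1. Inoculate one purified colony per clone into 5 mL of YPD with 100 µg/mL nourseothricin. Include a tube of the untransformed parent, which should stay clear.
2. Shake the tubes overnight at 30 °C.
3. Mix 500 µL of each culture with 500 µL of sterile 30% glycerol, and freeze it at −80 °C.
4. Pellet the remainder and extract DNA.
5. Confirm both integration junctions by PCR, and check that the HXK2 coding region is gone.

Keep two or three independent, verified clones for your experiments.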